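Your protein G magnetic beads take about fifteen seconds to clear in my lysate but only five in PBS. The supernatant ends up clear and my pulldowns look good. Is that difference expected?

Yes, that's expected. Lysate is more viscous than PBS because of its protein, DNA and any glycerol in the buffer, so the beads travel to the magnet more slowly. With a clear supernatant and good pulldowns, there's nothing to fix.

Give the tubes thirty to sixty seconds on the rack before aspirating, so you don't lose the last few beads, and pipette from the opposite wall. A quick pulse spin beforehand recovers any caught in the lid.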